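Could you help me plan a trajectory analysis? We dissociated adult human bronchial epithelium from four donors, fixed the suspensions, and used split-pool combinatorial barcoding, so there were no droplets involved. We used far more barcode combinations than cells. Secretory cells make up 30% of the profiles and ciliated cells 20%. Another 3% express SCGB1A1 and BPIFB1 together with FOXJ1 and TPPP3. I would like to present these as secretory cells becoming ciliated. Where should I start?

Start by finding out whether those profiles come from single cells. Secretory and ciliated neighbors share tight junctions, and an undigested pair travels through every barcoding round together. Spare barcode combinations reduce chance collisions but do nothing about attachment. In dissociated epithelia, estimated doublet rates can reach roughly three in ten, and sorting is no guarantee against them.

Divide your mixed fraction by twice the product of the parent fractions: 0.03 / (2 × 0.30 × 0.20) = 25%. That implied overall rate is plausible for attached cells. It assumes random pairing and runs high if these types preferentially stick together.

Postpone the trajectory, which would readily draw a path through pairs. Recluster donor by donor and score cell cycle, retaining any distinct MKI67-positive population. Then ask four questions.

1. Does the candidate have more UMIs and detected genes than each parent?
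2. Does it lack markers of its own? Real cells building cilia should express genes such as DEUP1 and CCNO.
3. Do DoubletFinder calls pile up there? Begin at an expected 20%, set pN to 0.25, and sweep pK for each donor.
4. Does an artificial pair reproduce it? Take the mean normalized secretory profile and the mean ciliated profile, average them, and correlate the result with the candidate's mean. Look for 0.99 or higher and a better match than either parent gives alone.

If all four answers are yes, exclude the cluster and report putative doublets. Keep it if it has single-cell counts or distinctive genes. Afterward, combine the cleaned donors and screen again at 10%.

These are practical thresholds borrowed from droplet work, so inspect the distributions on your platform. Secretory cells do give rise to ciliated cells, and your cluster could contain both intermediates and pairs. See whether it persists with a different dissociation, and stain intact tissue for both programs and a membrane marker before naming it.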